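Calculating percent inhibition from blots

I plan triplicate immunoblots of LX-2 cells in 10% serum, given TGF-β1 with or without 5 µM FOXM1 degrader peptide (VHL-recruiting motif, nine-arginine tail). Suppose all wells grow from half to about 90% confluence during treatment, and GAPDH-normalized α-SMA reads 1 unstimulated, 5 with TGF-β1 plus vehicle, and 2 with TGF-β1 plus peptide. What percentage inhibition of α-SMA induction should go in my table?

Let's follow α-SMA from the cells to the table. First, could we lose the cells making it? An arginine-rich peptide can be toxic, and removing FOXM1 can slow growth, which could change α-SMA through cell density. But all our wells grow from half to about 90% confluence, so there is no sign of a difference large enough to explain a fall from 5 to 2.

Next we lyse and blot. Filamentous α-SMA could stay in the pellet after mild extraction, but ordinary SDS-containing lysis recovers it well, and we have no reason to expect selective loss with peptide. Then we divide by GAPDH. That would have to rise 2.5-fold per cell to create the whole effect, which is implausible in similarly growing cultures.

Finally, our signal includes one unit that is present without stimulation. TGF-β1 adds 5 − 1 = 4 units with vehicle and 2 − 1 = 1 unit with peptide. Comparing 2 directly with 5 gives 60%, but that describes the reduction in total α-SMA.

For inhibition of induction, we enter 100 × (5 − 2)/(5 − 1) = 75%. We calculate it within each replicate and report the mean and spread at 5 µM peptide.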